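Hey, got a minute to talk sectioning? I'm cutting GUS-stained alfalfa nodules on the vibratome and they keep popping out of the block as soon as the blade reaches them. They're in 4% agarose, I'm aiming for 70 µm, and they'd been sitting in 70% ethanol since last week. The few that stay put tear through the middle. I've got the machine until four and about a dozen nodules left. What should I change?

Rehydrate them first. Nodules straight from 70% ethanol are tough and bond poorly to agarose, which would explain both the popping and the tearing. Allow about 90 minutes.

1. Take them all, including any you can free from blocks, through 50% and 30% ethanol, then three changes of PBS or phosphate buffer, for ten minutes each.
2. Meanwhile, make 6% agarose for a firmer grip and hold it at about 55 °C.
3. Start with two nodules, leaving 2 to 3 mm of root as an anchor if you can. Blot them well, since a wet film lets them slip, and swirl them in molten agarose before embedding.
4. Chill for 15 to 20 minutes, trim to a squat block with 3 mm around the tissue, and glue it down.
5. Fit a new blade and cut at 100 µm in cold buffer, advancing at about 0.1 to 0.2 mm/s with around 1 mm amplitude. Drop to 70 µm once they cut cleanly.

If they still pop out, blot more thoroughly and re-embed. If they hold but tear, slow down and try 120 to 150 µm, which usually still shows the GUS zonation.

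Should both test nodules fail, keep the rest in buffer at 4 °C overnight and rebook, or embed them in Technovit 7100 for microtome sections.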